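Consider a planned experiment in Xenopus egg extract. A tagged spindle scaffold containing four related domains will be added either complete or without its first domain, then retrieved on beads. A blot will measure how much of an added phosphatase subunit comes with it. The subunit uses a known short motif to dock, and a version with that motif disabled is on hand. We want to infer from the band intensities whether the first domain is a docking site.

Three related domains remain after this deletion, so the band can have several sources. At fixed partner input, write the background-subtracted signal approximately as S = B(D + O + N). Here B is captured bait, D is motif-dependent binding at the first domain, O is such binding elsewhere, and N is motif-independent binding.

Deletion changes S/B by −D + ΔO + ΔN. A loss is therefore guaranteed only if other binding does not rise enough to compensate. In COS-7 overexpression pulldowns, deleting talin1's R8 domain increases Caskin2 recovery despite their direct interaction. Similar behaviour here would hide a site.

Measure background with tag alone, divide by captured bait, and estimate N for each scaffold using the motif mutant. If binding persists, probe O with fragments and test the first domain alone.

A reader might ask, "What causes talin's gain, and must we know before proceeding?" Opening of its self-inhibited fold and sticky misfolding are both only possibilities. Motif-dependent binding by a purified, unmutated domain proves a direct site under either, so purify the first domain and test it.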